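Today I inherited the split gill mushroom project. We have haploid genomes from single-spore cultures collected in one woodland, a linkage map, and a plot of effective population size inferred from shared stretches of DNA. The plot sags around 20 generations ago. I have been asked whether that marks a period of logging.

My spores could include siblings. Even correctly called segments with ancestors under 1.5 generations back can deepen an IBDNe dip there. A longer cutoff would keep them and damage the older estimates, so I'll stay at 2 cM. Deleting them can greatly reduce simulated dips, but labs disagree, so I'll check using a smooth history simulated for this fungus. I can't age real segments, which leaves pruning by shared genome fraction, at several thresholds through 0.25 to 0.5. That proxy needs calibrating in simulation. I won't blame logging without independent evidence.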